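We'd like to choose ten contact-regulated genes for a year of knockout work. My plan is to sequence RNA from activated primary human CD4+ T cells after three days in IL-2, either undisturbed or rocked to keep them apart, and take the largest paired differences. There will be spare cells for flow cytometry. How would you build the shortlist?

Activated CD4+ T cells can lose some surface CD25 and ICAM-1 during rocking, even with IL-2 supplied. Genes that track those proteins could top your ranking without being controlled by contact alone. The shift isn't consistent across laboratories, so measure yours before paying for sequencing.

Pilot about three donors. Divide each activated batch between identical undisturbed and rocked plates, equalizing volume, density and feeding. Include your customary plate if it differs, since format may contribute. Confirm reduced clustering and unchanged viability.

Stain untreated cells at zero, 48 and 72 hours, collecting percent positive and intensity over all live cells. Calculate each donor's log2(rocked / undisturbed intensity) for both markers, and use the average and spread to settle donor numbers.

If the markers stay constant across those donors, rank genes as planned. If only format changes them, sequence from matched plates. If rocking changes either, label the list as rocking-responsive, and require an independent test of contact before committing a gene to knockout work.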